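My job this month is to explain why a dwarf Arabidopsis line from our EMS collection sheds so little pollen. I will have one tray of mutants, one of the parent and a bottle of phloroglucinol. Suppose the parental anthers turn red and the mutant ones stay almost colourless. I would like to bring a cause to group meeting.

I should look at anther opening and pollen condition before giving the colour any causal role. That means toluidine blue sections at stages 11, 12 and 13, plus Alexander staining of whole anthers, from at least three plants in each tray.

I will score the stomium at stage 13, since a newly opened flower may still carry stage 12 anthers that are properly shut. I need the full series because a locule that looks well stocked at 11 can lose grains later.

It would be easy to argue that a pale anther has no lignin and therefore cannot split. Yet cand1-3 anthers are pale, fluoresce about normally for lignin and open normally, and their poor shedding comes from aborted pollen. I cannot assume my dwarf does the same, but the stain alone cannot exclude it.

Shrunken green grains behind an open stomium will mean abortion, purple grains sealed inside will mean failed dehiscence, and shrunken grains sealed inside will mean both. My slide will describe the pallor as altered lignin content or composition and take the cause from the anatomy.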